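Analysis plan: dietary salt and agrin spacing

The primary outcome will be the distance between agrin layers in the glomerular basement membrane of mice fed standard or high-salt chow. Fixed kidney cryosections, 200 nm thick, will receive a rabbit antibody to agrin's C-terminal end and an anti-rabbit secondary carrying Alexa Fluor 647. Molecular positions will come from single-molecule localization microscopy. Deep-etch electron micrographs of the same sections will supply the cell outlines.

We will measure peak-to-peak spacing directly from the fluorescence localizations, using profiles drawn perpendicular to the membrane. This primary gives very sparse labeling in mouse glomerular basement membrane when detected with a 12 nm gold secondary, and then requires an unconjugated bridging antibody. Here, every agrin position comes from a dye, and electron microscopy contributes only anatomy. Fluorescent secondaries detect agrin readily in this matrix without a bridge. We will therefore retain ordinary two-antibody staining, average the spacings within each mouse, and compare diets with the animal as the unit of analysis.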